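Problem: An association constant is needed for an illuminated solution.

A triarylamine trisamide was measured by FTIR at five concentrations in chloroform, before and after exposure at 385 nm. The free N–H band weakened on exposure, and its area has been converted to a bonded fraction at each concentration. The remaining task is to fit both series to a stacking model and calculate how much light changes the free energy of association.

Illuminating a triarylamine in chloroform makes radical cations. A few percent of these can alter the spectra of several times as many molecules, apparently through mixed-valence association with neutral ones. Your illuminated fractions are therefore upper bounds, possibly tens of points too high, and fitting them could produce a stabilisation that does not exist. Subtracting the radical percentage will not repair them.

Before fitting, record an exposure series alongside a dark control of equal age and thermal history. Compare the normalised free N–H loss with the 1566 cm⁻¹ band, the 820 nm absorption and the EPR radical content. If they move together, oxidation may explain the loss. Do not count the broad 3200 cm⁻¹ band as bonded N–H.

Fit the dark series only if it has stopped changing with time. Report the illuminated fractions as "at most" values, without a free energy. Claim extra assembly only if the 3290 and 1655 cm⁻¹ bands outgrow the control and prompt scattering agrees. These assignments rest on limited evidence, so check them against your own time courses.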